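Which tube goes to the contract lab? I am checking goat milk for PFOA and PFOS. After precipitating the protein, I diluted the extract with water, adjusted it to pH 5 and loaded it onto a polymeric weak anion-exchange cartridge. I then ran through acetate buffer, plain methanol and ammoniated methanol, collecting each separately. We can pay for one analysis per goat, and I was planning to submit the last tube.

PFAS end up in the first solvent that can break their hold on the sorbent, so the answer depends on the sorbent. With magnetite coated in primary-secondary amine (Fe3O4-PSA), plain organic solvent is enough to release long-chain PFAS, and a wash can carry most of them away before any base arrives. You used a weak anion-exchange cartridge, however, which holds these acids through plain methanol and releases them when ammonia removes its positive charge. Your plan is right. Submit the ammoniated methanol in polypropylene vials without PTFE liners.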